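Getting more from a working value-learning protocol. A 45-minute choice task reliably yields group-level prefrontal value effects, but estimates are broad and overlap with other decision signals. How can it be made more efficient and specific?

I would redesign the trial schedule first, because extra trials cannot separate signals that rise and fall together. In most learning tasks, chosen value increases alongside confidence, ease and time on task.

Let reward probabilities drift independently between about 0.2 and 0.8, and vary displayed magnitudes separately. Include hard choices between two good options and easy choices between poor ones. Simulate a few thousand schedules with your existing participants' parameters, keeping those with good parameter recovery and regressor correlations below about 0.3. If you need stable probabilities, introduce new stimuli at staggered times instead.

For efficiency, aim for trials of 10 to 12 seconds across four runs, with jitter averaging 3 seconds before feedback and 2 to 3 afterwards. That includes a confidence rating (50% to 100%) after every choice, before feedback. Confidence can account for part of an apparent vmPFC value effect, and reaction time is only a rough proxy for it.

Fit the learning model hierarchically. Enter chosen value, confidence, unchosen value, reaction time and trial number at choice, z-scored within participant and run, without serial orthogonalisation, and model rating and feedback separately. Test value and confidence against zero and each other in an independently defined vmPFC region, with 4 to 6 mm smoothing. Both signals may be present, but claim value coding beyond confidence only if value survives. If orbitofrontal dropout is limiting, try multi-echo acquisition or a slice tilt of about 30 degrees.

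Before changing anything, run that fuller model, minus the ratings, on your existing data. Whichever covariate shrinks the value effect most is the one your new schedule most needs to separate.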